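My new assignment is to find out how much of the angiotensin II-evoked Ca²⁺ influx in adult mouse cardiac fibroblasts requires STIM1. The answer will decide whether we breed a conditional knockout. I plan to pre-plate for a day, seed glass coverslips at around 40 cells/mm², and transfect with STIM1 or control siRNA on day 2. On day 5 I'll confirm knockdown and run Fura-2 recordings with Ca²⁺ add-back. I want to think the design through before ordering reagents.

I should grow both siRNA groups above about 300 cells/mm². Thinly grown on glass, these cells are myofibroblast-like on day 5, release less Ca²⁺ and give no measurable influx after angiotensin II. With my draft seeding, both groups could look flat at add-back, and we might abandon the knockout without ever having tested STIM1.

Instead, I'll deposit 10,000 pre-plated cells in 10 µL on each dry coverslip, wait 1–2 hours with them in the humidified incubator, and add 1–2 mL of medium. Dividing attached cells by the footprint, πd²/4, gives about 350 cells/mm² for a diameter d of 6 mm and full attachment, so the drop should spread no further than that.

Transfection can cost cells, and a thinner knockdown culture could imitate a requirement for STIM1. I'll therefore count nuclei in the recorded fields and stay clear of the patch's thin edge. After 100 nM angiotensin II in Ca²⁺-free solution, I'll restore 2 mM Ca²⁺ and base the breeding decision on control and knockdown fields that are equally dense.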